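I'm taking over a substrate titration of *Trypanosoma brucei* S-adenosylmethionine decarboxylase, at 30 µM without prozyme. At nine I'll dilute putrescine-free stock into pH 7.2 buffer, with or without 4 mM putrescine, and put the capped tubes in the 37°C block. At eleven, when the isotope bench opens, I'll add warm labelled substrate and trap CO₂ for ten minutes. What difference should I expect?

Ten minutes is a narrow window, and slow changes get underrated when observation ends early. Normal mouse brain slices infected with prions seem to escape neuron loss if harvested on a schedule adapted from faster-degenerating tissue. Likewise, this enzyme seems slow to respond even to millimolar putrescine, so assaying it on first contact would probably understate the effect.

But that needs enzyme whose activation is still incomplete. Mine will have sat with putrescine at 37°C from nine until eleven, and two such hours reportedly give maximal stimulation with no change in the buffer arm. I'll follow the schedule as it is, starting with substrate, and expect kcat/Km to be roughly 20 times higher with putrescine.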